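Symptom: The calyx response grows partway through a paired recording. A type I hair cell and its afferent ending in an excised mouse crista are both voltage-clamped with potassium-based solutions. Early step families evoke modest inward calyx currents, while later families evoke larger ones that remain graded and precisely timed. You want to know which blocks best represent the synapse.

Likely cause: The hair cell seal may have failed. Positive commands then push K+ from the electrode onto the calyx, imitating both fast and slow transmission. Choosing the largest responses can therefore select the artifact.

Action: Turn off leak subtraction and examine the presynaptic record in every block.

1. Divide holding voltage by holding current. Usable seals exceed roughly 100 MΩ, whereas −10 nA at −100 mV gives 10 MΩ, nearly an open tip.
2. Look for membrane capacity transients during ±10 mV steps around −100 mV. They disappear with the seal.
3. Plot current against offset-corrected voltage. A straight line through the origin, with no tails in the traces, indicates failure.

For supporting evidence, look for equal calyx jumps at the start and end of each command. Also fit the calyx's relaxation to its own +10 mV step. Agreement with the evoked time constant within about 10% favors the artifact.

Drop failed blocks from the transmission analysis. These thresholds are only guides, and partial failures can be subtle, so compare each block with the earliest.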